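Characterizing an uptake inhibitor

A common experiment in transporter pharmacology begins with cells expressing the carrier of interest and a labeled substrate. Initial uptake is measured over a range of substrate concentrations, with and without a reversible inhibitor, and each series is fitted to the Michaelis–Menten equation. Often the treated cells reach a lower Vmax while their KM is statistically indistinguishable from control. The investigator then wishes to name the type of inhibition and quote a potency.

Measure full inhibition curves at substrate concentrations far below, near, and well above KM before naming a mechanism. Run them in parallel, within the linear period of uptake, using the same preincubation as the saturation assay.

The familiar reading, pure noncompetitive inhibition with a fixed IC50, depends on a KM that is poorly determined once uptake is suppressed. Its uncertainty can conceal enough uncompetitive character to lower IC50 about threefold at high substrate. When a transporter's return step is slowest, substrate makes it accumulate facing inward, so an inhibitor favoring that conformation gains potency.

Calculate R = IC50(low substrate)/IC50(high substrate) and its confidence interval. At one twentieth of KM and five times KM, expect roughly 0.2 for competitive, 1 for pure noncompetitive, and 20 for uncompetitive inhibition. Intermediate ratios suggest mixed binding.

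The threefold figure rests on limited serotonin transporter evidence, and other rate-limiting steps or ion gradients may change the outcome, so rely on your own ratio. Until you have it, write "apparently noncompetitive" and note that IC50 may fall severalfold as substrate rises.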